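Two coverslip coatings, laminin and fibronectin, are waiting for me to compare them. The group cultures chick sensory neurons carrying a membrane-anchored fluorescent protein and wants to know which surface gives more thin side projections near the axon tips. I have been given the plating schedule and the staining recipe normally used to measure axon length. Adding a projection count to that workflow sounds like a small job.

A recipe that preserves axon length has not thereby been shown to preserve delicate membrane. I am thinking of adult fly s-LNv boutons, where many filopodia are seen in fresh, unfixed brains but are lost from fixed ones that otherwise look fine. I cannot assume chick neurons share the problem. Still, if one coating helped projections survive processing, I would mistake better preservation for more growth.

So my primary measurement will be made alive. I will plate on coated glass-bottomed dishes, alternate surfaces at the microscope and take brief, low-light images of the protein's own signal. A preliminary time series will show when swelling or drifting counts set in. The stage temperature and reporter dose must match throughout, because warmth and membrane anchors may each affect remodelling.

I will then fix a few dishes of each kind and revisit the same tips. Fixed count over live count gives the retention for each surface.

Filenames get scrambled before scoring, and independent cultures are my replicates. I will also plot counts against brightness. Stained coverslips can continue to supply axon length.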